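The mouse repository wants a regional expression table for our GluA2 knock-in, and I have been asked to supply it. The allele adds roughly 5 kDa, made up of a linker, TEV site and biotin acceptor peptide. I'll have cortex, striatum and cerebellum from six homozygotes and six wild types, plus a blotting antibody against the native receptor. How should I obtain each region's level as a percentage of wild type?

Each percentage will have a modified protein on top and an unmodified one underneath. Detection efficiency cancels from such a fraction only when it is the same for both. Otherwise the bias enters every row, and agreement between rows looks like confirmation.

Tagged GluA2 is known to run as a smear and to read low even when its abundance is normal. My table could wrongly label the line as deficient throughout the brain. The cause is unknown and there is no general correction factor, so I can't adjust the figures afterward.

The entries will have to come from receptor that has lost its tag. I'll homogenize each region without SDS, heating or cysteine-alkylating inhibitors, and split all lysates from both genotypes for TEV or mock treatment. My pilot will use 1:50 enzyme to protein by mass, at pH 8 with 1 mM DTT, for an hour at 30°C, and I'll extend it until cleavage is complete. Each region's four conditions will share a gel. The repository gets the cleaved ratios, with confidence intervals across animals.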